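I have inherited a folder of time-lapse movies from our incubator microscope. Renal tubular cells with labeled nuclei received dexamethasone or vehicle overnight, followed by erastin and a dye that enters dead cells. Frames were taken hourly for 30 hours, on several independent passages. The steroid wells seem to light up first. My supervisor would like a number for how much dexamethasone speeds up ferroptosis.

The culture that starts dying first need not end up with more dead cells. Dexamethasone drains glutathione, but through its receptor it also induces ferritin, which stores away the iron needed for lipid peroxidation. My vehicle wells could therefore pass the steroid wells, and a half-death time or curve area could conceal that.

I will count dye-negative nuclei in every frame, express them as a fraction of all cells, and divide the steroid value by the vehicle value within each passage. Then I will test treatment by time, allowing for repeated imaging of the same wells. I can call it a reversal only if the ratio is convincingly below 1 early and above 1 later. If cumulative dead counts drop, I need to look for cells floating out of view.

The movies cannot tell me why, so I will request sister wells for glutathione, ferritin heavy chain, and FerroOrange at both phases, including steroid alone, plus ferrostatin-1 and deferoxamine rescues. Crossing is established in just one line, and the iron link is correlative, so ferritin knockdown would come next. My supervisor will get the ratio plotted against time.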